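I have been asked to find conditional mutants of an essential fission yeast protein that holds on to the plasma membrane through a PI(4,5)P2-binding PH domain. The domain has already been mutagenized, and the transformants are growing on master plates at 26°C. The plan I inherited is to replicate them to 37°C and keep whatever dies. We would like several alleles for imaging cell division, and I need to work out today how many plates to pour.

A mutant's growth does not always decline steadily as the temperature rises. Heat can weaken a protein, but it also changes the cell around it. In budding yeast it raises PI(4,5)P2, which may help a damaged pocket stay bound, so a mutant can fail at 35°C and still grow at 37°C. The inherited plan would throw such a colony away, and no retest could bring it back.

So I need three replicas per master, for 26°C, 35°C, and 37°C. I will score them after about two days, once wild type has grown, and pick everything that grows at 26°C but fails on either warm plate. Then I will spot the candidates beside wild type at 26, 30, 35, and 37°C, with a thermometer in each incubator. Any recovery at 37°C gets repeated, and each allele gets imaged at the temperature where it grows worst.

The evidence for reversal is narrow, and I don't know whether it extends to fission yeast. Keeping both warm plates will show whether it occurs in this library.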